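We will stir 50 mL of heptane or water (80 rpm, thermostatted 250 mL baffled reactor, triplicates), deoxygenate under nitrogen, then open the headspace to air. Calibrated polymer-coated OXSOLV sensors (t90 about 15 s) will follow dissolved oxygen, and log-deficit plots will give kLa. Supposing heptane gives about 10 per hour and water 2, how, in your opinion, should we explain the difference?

Coefficients of 10 and 2 per hour correspond to time constants of 6 and 30 minutes. A sensor t90 of 15 seconds implies a time constant near 6.5 seconds, over fifty times shorter than the faster process, so probe lag is negligible.

Oxygen supply is the next consideration. Air-saturated heptane holds roughly 2.7 mM oxygen and water 0.26 mM, so the liquids take up about 135 and 13 μmol. Some 200 mL of air contains about 1,700 μmol and is open to replenishment, so oxygen will not run out. Replacing the initial nitrogen could take minutes, however, or longer through a narrow port. That would tend to curve the early log-deficit plots and penalise the faster liquid most, compressing the difference. A brief air sweep would remove the delay.

It is tempting to credit heptane's tenfold greater solubility, but the log-deficit slope measures the fractional approach to saturation. Greater solubility raises both the flux and the amount required, so it cancels. The explanation must lie in kL or the interfacial area. At 80 rpm both surfaces should be fairly flat, at roughly 30 cm², giving kL values of about 5 × 10⁻⁵ and 1 × 10⁻⁵ m/s. Heptane's viscosity is about 0.4 mPa s against water's 0.9, and oxygen diffuses roughly three times faster in it. Usual mass transfer scalings turn these into a factor of about two to three.

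The difference is therefore best read as truly faster liquid-side transfer in heptane, through faster diffusion and surface renewal. The remaining factor of about two plausibly reflects a more mobile interface, since trace surfactants readily immobilise water's surface and evaporation promotes convection in heptane, although these data cannot apportion those effects. Solubility separately multiplies the initial molar uptake rate, making it roughly fifty times that in water.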